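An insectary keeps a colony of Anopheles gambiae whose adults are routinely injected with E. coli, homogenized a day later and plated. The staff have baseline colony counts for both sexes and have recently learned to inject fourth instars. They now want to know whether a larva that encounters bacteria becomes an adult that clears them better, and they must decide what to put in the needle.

Adult colony counts arise from bacterial growth minus killing by the host, so a larval treatment registers only if its influence outlasts metamorphosis. Heat-killed E. coli avoids carryover, but expect it to do little more than a sterile wound. Live E. coli can cut adult loads by more than half.

Inject early fourth instars with 69 nL of fresh, live, tetracycline-sensitive culture, about 34,000 colony-forming units, confirmed by plating. Compare them with untreated larvae and larvae given sterile LB, heat-killed culture or undegradable 1 µm microspheres. Challenge five-day-old adults with tetracycline-resistant E. coli and plate individuals on tetracycline after 24 hours, which excludes the larval strain. Run three or more trials with at least ten adults per treatment and sex, and analyze both factors and their interaction.

Protection by beads but not killed cells suggests that the stimulus must persist, although this explanation rests on thin evidence. Examine unchallenged adults too. Surviving bacteria or raised hemocyte counts indicate transstadial immune activation, since strict priming requires a return to rest.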